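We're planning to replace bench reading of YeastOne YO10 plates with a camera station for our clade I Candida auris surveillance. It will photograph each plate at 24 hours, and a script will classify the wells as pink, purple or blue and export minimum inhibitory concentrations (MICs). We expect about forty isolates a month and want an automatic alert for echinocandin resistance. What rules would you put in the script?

Make the script hold any completely pink caspofungin row for human review. Read by eye, about a third of clade I FKS1 wild types produce that row and falsely score above 8 mg/L. Your camera sees the same dye, so expect the same error. Genuine mutants also give such rows, which rules out clearing them automatically.

Have the reviewer inspect the plate itself and enter the lowest caspofungin concentration with growth about half that of the drug-free well. Store this as a subjective, off-label endpoint. Elsewhere, keep the first purple or blue well.

Trigger an alert on any isolate whose anidulafungin or micafungin color MIC exceeds 0.25 mg/L. A held isolate with no alert and a growth MIC no higher than 0.5 mg/L can be released with that value. Full growth alongside high MICs for the other drugs remains resistant.

This workflow is unproven on your equipment, so run sequenced controls blind, including all-pink wild types and mutants. Go live if it clears most of those wild types and catches every mutant. Otherwise, refer held isolates for confirmation.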